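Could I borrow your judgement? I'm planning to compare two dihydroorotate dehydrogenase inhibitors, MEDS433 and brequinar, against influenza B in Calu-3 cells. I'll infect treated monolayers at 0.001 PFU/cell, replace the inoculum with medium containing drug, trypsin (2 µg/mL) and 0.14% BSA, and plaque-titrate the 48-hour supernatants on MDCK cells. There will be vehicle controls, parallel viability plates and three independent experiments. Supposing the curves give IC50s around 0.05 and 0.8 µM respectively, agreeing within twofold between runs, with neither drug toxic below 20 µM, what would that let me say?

On its face, both drugs inhibit influenza B, and MEDS433 is roughly sixteen times more potent. Could measuring supernatant yield create that effect? Dying cells would release less virus, but your viability plates cover that. Carried-over drug could suppress plaques on the MDCK cells, but it is heavily diluted during titration and removed with the inoculum. Another assay might shift the IC50s, yet infectious progeny is exactly what an antiviral should reduce, and both drugs face the same readout. The gap also far exceeds your twofold scatter. So the reading holds: both are selective inhibitors in Calu-3 cells, with selectivity indices above roughly 400 for MEDS433 and 25 for brequinar.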